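When an object shifts behind the window you watch it through, you can mistake a change of view for a change in the object. Surgeons meet this in young minipigs. They label spots of brain through a skull opening and return months later. The skull has remodelled and the brain has tilted relative to it, so the outer spots lie under bone, and the label seems to have failed. Mapping spots against blood vessels helps, because those landmarks travel with the brain.

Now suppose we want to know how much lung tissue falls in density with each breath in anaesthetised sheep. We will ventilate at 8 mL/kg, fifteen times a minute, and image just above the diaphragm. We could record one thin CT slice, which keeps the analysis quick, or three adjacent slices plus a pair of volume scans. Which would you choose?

The slice is our opening, and the lung slips tailwards through it on every inspiration. Unlike the surgeon, though, we see no gap. Fresh lung fills the picture and lends its density to the reading, so we need to know both how far it came and how it differs.

In pigs, lung here can get denser towards the hila, by about 3 HU per millimetre. Inspiration then delivers denser tissue, hiding part of the fall and leaving the observed figure conservative. Results vary between laboratories, and for sheep this is only a suspicion.

Take the second option and find out. Regress inspiratory density on position across the three slices, counting a rise towards the head as positive. Register the volume scans to get the tailward displacement. Subtract slope times displacement from the inspiration-minus-expiration change. Since this adjustment hasn't been directly validated, compare it with the difference between tracked tissue and a fixed plane in the volume scans.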